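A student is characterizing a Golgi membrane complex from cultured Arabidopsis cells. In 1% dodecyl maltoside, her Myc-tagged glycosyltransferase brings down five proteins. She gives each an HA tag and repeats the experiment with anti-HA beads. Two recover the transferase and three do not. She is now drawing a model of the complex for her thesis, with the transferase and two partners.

**Question 1. Should the other three proteins be left out?**

They should remain candidates. Real subunits can co-precipitate in just one direction, so demanding both may discard most of a complex. Buried tags or dissociation on the beads are possible, unproven explanations. Reverse recovery adds support, but its failure settles nothing.

**Question 2. Which experiments should decide the model?**

Native co-migration should lead. Solubilize crude membranes mildly, find conditions giving a sharp transferase band on native PAGE, and run the candidates alongside, blotting for both tags. If the complex disintegrates on the gel, this approach cannot be used. Include cells lacking each tag, because anti-HA alone can produce a large band that makes every candidate look like a member.

Repeat the precipitations both ways with negative controls. Load about 1% of the input, 3–10% of the eluate for the captured protein, and the rest for its partner. Accept proteins that reproducibly co-migrate and specifically co-precipitate in either direction. Co-migration alone is provisional.

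**Question 3. What if a candidate co-precipitates but has no native band?**

Blot for it and the transferase across a detergent dilution series. Detergent can remove one subunit while the remainder still forms a sharp band. Only if the candidate stays absent should she consider tagging its other terminus or calling it merely associated.

For doubtful cases, knock down a known subunit and look for loss of the candidate's native band or reduced abundance. Immunodepleting the bait is a less tested alternative. Run native and denaturing blots, since a protein can leave the complex without its total level falling. Unexpected localization, or unchanged migration of the complex after deleting the candidate, does not exclude it.

Experience with this approach is limited and differs among labs, so she should check it on a known subunit if one is available. A tightly bound client could also pass.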